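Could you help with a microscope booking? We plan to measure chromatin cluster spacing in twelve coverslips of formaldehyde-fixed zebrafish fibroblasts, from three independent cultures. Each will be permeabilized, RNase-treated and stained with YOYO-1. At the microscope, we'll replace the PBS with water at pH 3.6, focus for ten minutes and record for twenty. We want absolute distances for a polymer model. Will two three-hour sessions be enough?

Before booking, look at the step where the specimen's surroundings change all at once. Even fixed material can change shape at such a step, and if every replicate does so, their agreement won't expose the error.

Your version is the jump into acid. It costs formaldehyde-fixed human nuclei around 40% of their volume in ten minutes, although so little salt would suggest swelling. Nobody has established why, and the figure rests on one cell line. I suspect that your fish nuclei would contract while you focused, giving the model distances that are too short.

Build the timetable around slow acidification, which distorts human nuclei much less and yields better localizations. Seal each coverslip in freshly made PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, three to five hours before its slot. Stagger the starts, and track the approach to pH 3.7 on a spare. Don't use the morning's mixture in the afternoon, because aged buffer is already acidic. Book a pilot first, to compare confocal volumes of the same nuclei before and after.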